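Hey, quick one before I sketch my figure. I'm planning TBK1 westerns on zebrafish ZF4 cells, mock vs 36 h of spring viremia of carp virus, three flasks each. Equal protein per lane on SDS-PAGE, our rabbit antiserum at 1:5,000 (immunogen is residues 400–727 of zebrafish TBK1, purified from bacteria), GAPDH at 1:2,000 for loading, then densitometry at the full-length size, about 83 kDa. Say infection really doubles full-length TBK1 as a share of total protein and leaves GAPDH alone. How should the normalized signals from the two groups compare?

The infected lanes should give about twice the TBK1/GAPDH ratio of the mocks. You are loading equal protein and GAPDH is unchanged, so the doubling carries straight through the normalization.

The thing that could blur it is the antiserum seeing something else. Shorter TBK1 splice forms or cleavage products that keep the C-terminal region would also be recognized, but forms missing a sizeable piece run below 83 kDa and stay out of your measurement. The related kinase IKKε runs closer, but it would have to cross-react strongly to matter. That is unlikely, because your immunogen leaves out the kinase domain, where the two are most alike. Raising the serum against bacterial protein is also fine for detecting denatured TBK1 on a blot.

So the simple expectation holds. With background subtracted and both bands in the linear range, sketch mock at 1 and infected at about 2, with three points per group and some scatter between flasks.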